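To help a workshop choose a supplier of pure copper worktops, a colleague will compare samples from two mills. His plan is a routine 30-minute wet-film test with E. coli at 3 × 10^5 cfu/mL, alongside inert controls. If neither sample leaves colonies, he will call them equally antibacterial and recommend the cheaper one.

Calling them equal would mistake a shared detection limit for shared performance. He needs survivors, and a denser inoculum is a workable source. Between roughly 10^5 and 10^9 cfu/mL, copper's half-hour log kill of wet E. coli doesn't detectably weaken. Culture method and exposure time do shift it, so those stay fixed.

Because findings are mixed across labs, he should first test both densities simultaneously, using shared cultures and one exposure that leaves both countable. If log10(control count / copper count) matches within scatter, he should base the purchase on the dense test.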